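A bee researcher would naturally assume that odours which make a trained bee extend its tongue equally often were learnt equally well. Yet dilution can reveal a clear favourite, probably because a strong smell triggers even a faint memory.

Immunologists can likewise miss a drug's depletion of the molecules that display antigen to T cells. Given plenty of ready-made antigen fragment, the T cells respond normally, probably because the remaining display is ample. In both cases, a generous stimulus conceals a shortfall.

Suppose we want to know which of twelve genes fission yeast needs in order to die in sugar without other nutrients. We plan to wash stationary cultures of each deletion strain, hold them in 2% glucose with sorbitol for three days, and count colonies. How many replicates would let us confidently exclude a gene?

Glucose stands where the odour and the fragment stood, and death is the response. If the sugar overwhelms even cells with weakened death machinery, every replicate will exclude the same genes wrongly.

In budding yeast, equally lethal doses do differ in how readily cells can be rescued. Killing plateaus near 10 mM, while 2% (110 mM) can hide a thousandfold survival benefit, perhaps by bypassing individual pathways. For fission yeast this is only a suspicion, so test it before fixing the sample size.

Titrate wild type from 0 to 110 mM, sampling closely up to 20. Compare the deletions at the lowest fully killing dose and at 110 mM. Choose replicate numbers from pilot variation at both, and exclude no gene until both results are in.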